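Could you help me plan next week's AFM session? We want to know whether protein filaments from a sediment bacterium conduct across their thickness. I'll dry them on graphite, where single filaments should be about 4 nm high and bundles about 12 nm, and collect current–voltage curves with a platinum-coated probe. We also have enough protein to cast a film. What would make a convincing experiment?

First establish whether your microscope can recognise an insulator this thin. Some setups register current on insulators at tip heights up to around 20 nm, perhaps through leakage between probe and substrate. Even your bundles, well out of tunnelling reach, could mislead you. The limit varies between laboratories and can be just a few nanometres, so measure yours.

1. Deposit silica and gold reference particles on graphite, covering about 4–40 nm. Use one probe and one force throughout.
2. Sweep bare graphite at the start and finish, so that a dead probe cannot pass for good insulation.
3. For every curve on references and protein, note how far the contacting tip sits above the graphite.
4. Graph the near-zero-bias slope against that height. Find where silica settles into the noise while gold remains high.
5. If your filaments lie below that height, measure a thick film whose topography shows it is continuous. Conduction there would support filament conduction without proving it.

Claim conducting filaments only if they carry current at a height where the references separate. If the references overlap there, report the filaments as unresolved.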